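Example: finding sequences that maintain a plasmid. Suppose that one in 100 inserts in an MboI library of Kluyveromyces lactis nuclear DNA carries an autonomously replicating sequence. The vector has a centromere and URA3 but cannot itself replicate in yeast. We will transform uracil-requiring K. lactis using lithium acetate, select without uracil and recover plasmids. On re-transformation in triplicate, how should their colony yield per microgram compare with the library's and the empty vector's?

I start with the fraction of molecules that can establish a colony. About 1% of the library can replicate, whereas every molecule in a purified positive clone carries a replicator. With similar plasmid sizes and uptake, that predicts a hundredfold difference. If a replicating plasmid gave, for illustration, 10,000 colonies per microgram, the library would give about 100.

Could background obscure that? K. lactis can integrate nonreplicating DNA, so URA3 will occasionally be retained without an ARS. Integration would have to approach 1% of the replicating plasmid's efficiency to rival the library's true positives. With uncut circular DNA I expect it to be lower, and integrants generally drop out when I recover plasmids through E. coli.

I also wonder about saturation. A microgram of a roughly 8 kb plasmid is about 100 billion molecules, offered to perhaps 100 million cells, only a minority of them competent. At high doses, competent cells become limiting and can take up several plasmids, which would compress the ratio. Equal, modest inputs, around 100 ng, should limit that effect, and it would not reverse the order.

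A fragment might also replicate on a plasmid while rarely firing in its chromosome. That would matter for a claim about native origins, but here I am asking only about plasmid maintenance, which both rounds of transformation test directly.

I therefore expect the recovered plasmids to give roughly 100 times as many colonies per microgram as the library, with some variation in ARS strength. The empty vector should give none or a few integrants and abortive colonies, leaving it below the library and orders of magnitude below the recovered clones.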